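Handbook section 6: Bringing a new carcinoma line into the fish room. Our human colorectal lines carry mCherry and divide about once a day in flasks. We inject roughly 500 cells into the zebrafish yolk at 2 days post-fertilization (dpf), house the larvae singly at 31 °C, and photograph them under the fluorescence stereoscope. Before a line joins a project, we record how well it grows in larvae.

1. Inject a parallel group in the perivitelline space at the same temperature. Yolk grafts may expand, stall, or shrink even when the line thrives elsewhere, so yolk alone could disqualify a useful line.
2. Photograph after injection and every day, recording larval age. A final image can miss an entire growth phase. B16 mouse melanoma, for example, can roughly double in three days and then collapse at 5 to 6 dpf. Labs get different curves, so establish yours without presuming a peak.
3. Calculate burden B as area × mean intensity, summed over all deposits. Check it against known cell numbers, because ratios require a proportional signal.
4. If there is a peak, fix that day for later experiments and record B(peak)/B(0) and B(final)/B(peak). These keep expansion separate from loss. Otherwise, record B(final)/B(0).
5. If burden falls, compare a tolerated dexamethasone dose with vehicle. This drug prevents the melanoma collapse, suggesting host immunity, although it acts too broadly to identify the cells responsible.
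6. Tally distant foci separately, since shrinking grafts can still spread.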